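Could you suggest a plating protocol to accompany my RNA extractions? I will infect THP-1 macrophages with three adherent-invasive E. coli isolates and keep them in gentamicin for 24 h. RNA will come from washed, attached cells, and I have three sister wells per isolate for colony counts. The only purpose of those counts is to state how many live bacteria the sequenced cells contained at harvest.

An ordinary lysate count is the right measurement. It becomes misleading when a decline is taken as proof of killing, because some adherent-invasive isolates leave THP-1 cells alive and then die in the gentamicin. A clearance claim would call for counting the supernatant after a spell without antibiotic. You, however, want the load in attached cells at harvest. Bacteria that have already left are no part of that load, however they were lost.

1. Seed, differentiate and infect the RNA wells and counting wells together, using the same cell batch and inocula. Add an uninfected well to check sterility, and extra infected wells for counting macrophages.
2. Keep all wells on the same gentamicin schedule until 24 h, so that the two samples have the same history.
3. At harvest, wash both sets twice with PBS, with equal force. This removes antibiotic and loose cells and leaves comparable monolayers.
4. Add extraction buffer to the RNA wells immediately. At the same time, lyse the counting wells in a known volume of 1% Triton, pipetting to disperse the cells.
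5. Promptly make tenfold dilutions in PBS, spread measured volumes on LB agar, and incubate overnight at 37 °C.
6. Choose plates with well-separated colonies. Calculate CFU per well as colonies × dilution factor × lysate volume / volume plated.
7. Wash the extra wells in the same way and count their attached macrophages. Divide CFU by that number to obtain the average load per cell.

Matching the timing and washing matters most, since a difference in either would make the count describe a different population from the one you sequence. Average the three sister wells, and enter the result beside each RNA sample as viable intracellular bacteria at 24 h.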